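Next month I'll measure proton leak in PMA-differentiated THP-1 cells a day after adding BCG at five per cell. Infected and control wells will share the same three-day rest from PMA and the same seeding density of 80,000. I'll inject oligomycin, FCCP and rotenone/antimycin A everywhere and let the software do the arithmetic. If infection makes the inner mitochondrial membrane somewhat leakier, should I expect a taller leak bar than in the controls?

Lingering activation by PMA is the usual concern with these cells, but both groups get the same rest, so it shouldn't separate them.

Look instead at the two readings behind that bar, which lie on opposite sides of another treatment. Subtraction removes an unwanted contribution only when it is equal in both readings. If it grows between them, some of the real signal is removed as well, and a small signal can vanish altogether.

Leak is just such a small signal, calculated as the oligomycin minimum less the rotenone/antimycin A minimum, with FCCP in between. In heavily infected macrophages, that sequence can increase non-mitochondrial oxygen consumption, probably by provoking an oxidative burst. Your bar could thus be shorter than the control even if the membrane is leakier, suggesting tighter coupling. Should the last rate exceed baseline, both leak and basal respiration will be negative. The evidence is too limited to say how large your error would be.

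For the bar to reflect leak, take its background from parallel wells that are never exposed to FCCP. Set aside at least six infected and six control wells on the same plate for oligomycin, vehicle and rotenone/antimycin A, timed like the rest. Average their final minima separately for each condition, and use those values for both leak and basal respiration. Read the raw traces before the software's summary, and don't zero or discard negative results. Recalculate them with the FCCP-free background, which should put leak between zero and basal respiration.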